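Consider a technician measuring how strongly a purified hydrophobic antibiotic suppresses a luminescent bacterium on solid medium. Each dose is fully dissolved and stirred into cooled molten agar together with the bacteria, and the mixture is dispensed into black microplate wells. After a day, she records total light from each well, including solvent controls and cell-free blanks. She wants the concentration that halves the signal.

Each reading sums light from cells that were all set in agar at the same drug concentration. Such totals mislead when an antibiotic must spread outward from a colony, because cells at the wall can escape and keep glowing. That arrangement calls for adding the reporter in broth. Here the drug was mixed throughout beforehand, and no colony competes with the reporter, so agar is suitable and partial dimming is meaningful. Subtract the blank mean, divide by the blank-corrected solvent control, fit a curve against log concentration, and read off the dose giving 50%.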